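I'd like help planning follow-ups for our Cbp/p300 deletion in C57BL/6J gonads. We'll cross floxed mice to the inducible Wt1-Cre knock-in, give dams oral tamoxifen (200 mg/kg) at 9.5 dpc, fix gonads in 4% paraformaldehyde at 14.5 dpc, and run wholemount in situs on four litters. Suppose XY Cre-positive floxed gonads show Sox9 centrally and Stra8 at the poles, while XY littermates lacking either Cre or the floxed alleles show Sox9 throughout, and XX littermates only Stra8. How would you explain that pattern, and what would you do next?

I start from what the markers mean at 14.5 dpc: Sox9 marks Sertoli cells, while Stra8 marks germ cells entering meiosis, as they do in ovarian surroundings. Before blaming the deletion, I need to consider how it was induced.

Tamoxifen induction assumes a tissue fairly indifferent to the drug, and a developing gonad may not be, since tamoxifen acts on oestrogen receptors and 200 mg/kg is substantial. But it would have to erase polar Sox9 to explain this, and the XY littermates shared the same dam and dose yet express Sox9 throughout. I can set that aside.

The method also assumes a neutral driver and background. This knock-in disrupts one copy of Wt1, which supports testis determination, and C57BL/6J is unusually prone to XY sex reversal. However, Cre-positive littermates without floxed alleles have normal patterns too. These factors may sensitise the gonad, but even with tamoxifen and active Cre they don't produce the phenotype.

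I therefore read these as ovotestes, meaning partial XY sex reversal caused by loss of Cbp/p300. Sry expression spreads from the centre to the poles and must activate Sox9 within a short window, so a weak or late signal fails first at the ends. My leading explanation is reduced acetylation and activation of Sry, with incomplete deletion perhaps preserving the centre. Next I'd measure Sry and Sox9 across roughly 11.0 to 12.5 dpc in embryos matched by tail somites, especially around 18 somites, and check CBP/p300 loss in central and polar somatic cells. I'd confirm ovarian poles by staining FOXL2 alongside SOX9 or AMH, then measure H3K27 acetylation at the Sry promoter and Sox9 enhancers. Reduced or delayed Sry would justify attempting rescue with an Sry transgene, whereas normal Sry with low Sox9 would point to a defect in activating or maintaining Sox9.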